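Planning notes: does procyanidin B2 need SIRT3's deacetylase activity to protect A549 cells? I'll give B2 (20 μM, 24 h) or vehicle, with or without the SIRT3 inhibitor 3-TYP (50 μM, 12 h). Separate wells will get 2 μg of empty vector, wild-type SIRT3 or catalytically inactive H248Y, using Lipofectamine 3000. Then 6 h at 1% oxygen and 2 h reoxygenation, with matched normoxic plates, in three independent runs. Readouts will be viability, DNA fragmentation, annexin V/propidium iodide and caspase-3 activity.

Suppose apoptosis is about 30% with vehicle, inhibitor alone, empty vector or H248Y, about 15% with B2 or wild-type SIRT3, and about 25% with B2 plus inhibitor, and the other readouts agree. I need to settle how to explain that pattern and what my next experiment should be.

My working explanation is that B2 protects largely through a route requiring SIRT3's deacetylase activity. Next I'll test B2 in SIRT3-knockout cells rescued with wild-type or H248Y enzyme.

B2 lowers apoptosis by 15 percentage points without inhibitor but only 5 with it, so about two-thirds of its protection is lost. The inhibitor alone leaves apoptosis at 30%, which argues against simple added toxicity. Wild-type SIRT3 protects while H248Y does not, so, given comparable expression, extra SIRT3 protects through catalysis. The remaining 5 points could reflect incomplete inhibition, a second route or experimental scatter.

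Overexpression shows that SIRT3 can protect, but only 3-TYP links it to B2, and at 50 μM that compound could affect other targets. That is why the next test should be genetic.

I'll give knockout cells empty vector, wild-type SIRT3 or H248Y, each with B2 or vehicle, alongside parental cells under the same hypoxia and normoxia schedules. I'll keep expression near endogenous levels so that wild-type rescue leaves room for B2 to act, and blot for SIRT3 and SOD2 acetylated at K68 to follow its activity.

If B2 needs the deacetylase, its protection should mostly disappear in the knockout and return only with wild type. If protection survives intact, the 3-TYP result was probably off-target.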